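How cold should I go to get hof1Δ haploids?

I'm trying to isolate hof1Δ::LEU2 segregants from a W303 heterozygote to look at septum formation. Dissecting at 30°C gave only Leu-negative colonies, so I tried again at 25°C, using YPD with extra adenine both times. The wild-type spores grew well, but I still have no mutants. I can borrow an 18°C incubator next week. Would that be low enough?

Both attempts used YPD, and that is the telling detail. In W303, hof1Δ spores cannot survive on it at 25°C, regardless of adenine, and further cooling saves only some. Most will grow at 25°C on synthetic glucose medium.

Dissect straight onto synthetic complete plates, leaving leucine in so that the sisters serve as controls. Hold them at 25°C for around four to seven days, then look for small mutants in nearly equal numbers to wild type. Patch, score and grow stocks on synthetic medium too, because returning to YPD makes them sick.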